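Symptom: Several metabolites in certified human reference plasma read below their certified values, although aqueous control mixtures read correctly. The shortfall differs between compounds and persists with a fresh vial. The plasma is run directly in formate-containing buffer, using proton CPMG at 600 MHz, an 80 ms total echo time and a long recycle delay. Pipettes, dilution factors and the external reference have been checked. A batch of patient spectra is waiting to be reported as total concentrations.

A metabolite in fast exchange with plasma protein loses CPMG area and gains linewidth together. Aqueous controls show neither effect, and one overall scaling factor cannot fix a loss that varies by compound and sample.

Remedy:

1. Run well-shimmed protein-free standards, including formate, with the same buffer, temperature and apodization.
2. Fit the half-height width, in Hz, of one resolved line per compound in the standards and every plasma spectrum. Deconvolve multiplets.
3. Subtract standard formate width from sample formate width to obtain the shim offset.
4. Subtract that offset and the metabolite's standard width from its sample width.
5. Multiply the visible concentration by 0.9984 + 0.567 × the remainder. A remainder of 0.60 Hz gives 1.34. Apply no additional T₂ correction.

Confirm that the reference plasma now falls within roughly 10% of its certificate before releasing patient values as linewidth-corrected estimates. Clearly negative remainders suggest a bad fit or reference. Other acquisition settings need their own calibration, and vanished peaks, as can occur with tryptophan, cannot be recovered.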